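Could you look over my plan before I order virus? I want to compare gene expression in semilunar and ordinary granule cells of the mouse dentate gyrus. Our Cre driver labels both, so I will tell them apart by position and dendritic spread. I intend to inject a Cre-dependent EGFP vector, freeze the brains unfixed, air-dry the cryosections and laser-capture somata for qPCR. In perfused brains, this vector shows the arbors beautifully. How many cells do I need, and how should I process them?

Change the vector first. Freezing and thawing damage membranes, and soluble EGFP disappears from air-dried sections within seconds to minutes, apparently by leaking out. Fixation hid this in your perfused brains. Farnesylated GFP is lost too, and a nuclear reporter shows no dendrites.

1. Order Cre-dependent eNpHR3.0-YFP or ChR2-YFP. These multipass transmembrane fusions still outline somata and dendrites after drying, ethanol and xylene. Check that no 2A or IRES separates the opsin from YFP, which would leave the fluorophore soluble.
2. Adjust the dose to label about 10% of cells, so that arbors do not merge.
3. Pilot the whole unfixed workflow on your capture microscope. Evidence for retention is qualitative, and separating such close subtypes is untested, so make sure you can recognize both.
4. Cut 10–12 µm sections onto glass and air-dry for five minutes. Immediately before capture, dehydrate in 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute.
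5. Classify cells at about 40× and capture their somata before they bleach. Lyse each batch within about an hour.
6. Pool lysates from 100–300 somata per sample on one extraction column. Expect roughly 2–3 pg of RNA per soma, and amplify with a low-input kit before qPCR.
7. Collect unlabeled neighbors separately. Aim for about tenfold more reporter mRNA in labeled cells, allowing for contamination from overlapping somata, and confirm identity with markers.
8. Measure RNA integrity on a separate pool of several thousand cells.

These anchors are working pumps or channels, so consider whether they could affect your genes.

Keep the EGFP for projects needing only somata. It can mark them if you embed tissue fresh and keep sections frozen until rapid dehydration, which is worth piloting before switching. Dendrite visibility is untested with that handling, so use the fusion here.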